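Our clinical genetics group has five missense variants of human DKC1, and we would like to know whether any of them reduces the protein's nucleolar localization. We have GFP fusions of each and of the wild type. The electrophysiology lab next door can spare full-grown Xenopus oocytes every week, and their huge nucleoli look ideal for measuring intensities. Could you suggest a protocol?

Use Xenopus embryos, and establish wild-type localization first. Oocyte nucleoli are already assembled, and tagged dyskerin fails to build up in them even though its partner Gar1 does, probably because resident dyskerin rarely vacates its sites. Harmless and damaging variants could therefore look identical.

Inject 100–500 pg of mRNA into fertilized eggs, include a fibrillarin control, and image after gastrulation. Dyskerin accumulates in embryos, but the evidence is limited, so verify this for your human fusion. Compare variants once its background-subtracted nucleolar-to-nucleoplasmic ratio clearly exceeds one.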